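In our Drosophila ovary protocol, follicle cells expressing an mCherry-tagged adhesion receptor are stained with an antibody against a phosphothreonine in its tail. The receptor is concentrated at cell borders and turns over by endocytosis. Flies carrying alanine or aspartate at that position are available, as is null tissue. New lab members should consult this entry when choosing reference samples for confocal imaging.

1. Allow wild-type borders to be unstained. Receptor phosphorylated as it leaves may be scarce wherever mCherry is brightest.
2. Try the aspartate line as a positive if blots show recognition of it, with little binding to alanine or dephosphorylated protein. Its epitope survives phosphatases, so its borders can stain when wild-type borders do not.
3. Block recycling and look for internal staining that overlaps mCherry, because trapping can make a transient pool visible.
4. Apply the same block to alanine and null tissue, which should show no comparable gain.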